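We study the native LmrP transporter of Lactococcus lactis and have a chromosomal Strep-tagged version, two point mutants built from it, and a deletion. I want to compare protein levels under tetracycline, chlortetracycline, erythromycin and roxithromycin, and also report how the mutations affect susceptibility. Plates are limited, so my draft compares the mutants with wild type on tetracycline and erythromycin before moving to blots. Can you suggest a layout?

Keep all four drugs, and economise by giving each strain its own concentration range. Wild type, unmutated tagged strain and deletion belong together on every drug. Resistance can survive tagging for one compound and drop eightfold for a near neighbour, although there is too little evidence to predict where.

Read minimum inhibitory concentrations (MICs) from twofold series. Centre the tagged strain's wells fourfold below the wild-type MIC, extending to at least 32-fold below wild type. Report wild-type MIC divided by tagged MIC as the tag's cost, and tagged MIC divided by deletion MIC as the protection left. Retest differences of a single well.

A weakened strain will still serve for your blots if it is comfortably above the deletion on all four drugs. Rebuild it if that margin vanishes or you need native transport activity.

Use this tagged strain as the reference for both mutants, because your draft would count the tag's damage as theirs. Finally, choose several exposures below its own MIC for each drug, and monitor growth alongside the blots.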